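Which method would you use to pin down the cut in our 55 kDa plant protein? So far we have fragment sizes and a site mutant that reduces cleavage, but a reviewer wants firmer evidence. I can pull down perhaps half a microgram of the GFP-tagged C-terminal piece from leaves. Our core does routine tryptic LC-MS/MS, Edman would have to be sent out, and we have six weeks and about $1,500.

I would use your core's LC-MS/MS, with the fragment's N-terminus chemically labelled before digestion. The label distinguishes the original end from breaks introduced during digestion, and half a microgram, roughly 10 pmol, should suffice.

1. Check the predicted peptide with the core first. If trypsin would give fewer than about seven or more than 25 residues, choose Glu-C or chymotrypsin. After labelling, trypsin cuts only at arginine.
2. Pull down cold with protease inhibitors, pooling preparations until the band is visible with colloidal Coomassie.
3. Have the core dimethylate the excised band with formaldehyde and cyanoborohydride in HEPES, avoiding Tris and ammonium buffers, then digest it.
4. Request a semi-specific search allowing N-terminal dimethylation, acetylation and pyroglutamate.
5. Run two independent preparations, with the full-length band as a control. The same labelled N-terminus in both, together with your mutant, should satisfy the reviewer.

Four samples will probably fit your budget and deadline, but get a quote now.

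Edman is better if no enzyme gives a suitable peptide. Keep a spare preparation on PVDF, transferred in CAPS buffer, and send it for five or six cycles by week three if needed. It requires an unblocked terminus, and your quantity leaves little room for transfer losses.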